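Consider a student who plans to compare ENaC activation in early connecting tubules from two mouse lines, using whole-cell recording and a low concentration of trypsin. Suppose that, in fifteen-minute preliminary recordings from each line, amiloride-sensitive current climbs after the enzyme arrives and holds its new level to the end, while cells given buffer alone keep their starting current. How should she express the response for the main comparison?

An increase of this kind arises when trypsin activates surface channels that were incompletely cleaved. Dividing the final current by the initial current describes that activation well, provided that the response lasts and the current would otherwise have stayed constant.

Native tubules do not always meet those conditions. With 20 µg/ml trypsin, responding mouse distal tubules usually reach a peak within 3–5 minutes and then lose current, so a late measurement is too small. In the late connecting tubule and initial cortical collecting duct, current also increases without enzyme. Such recordings need a fixed early reading, with the mean normalized value of time-matched mock cells subtracted.

In the student's preparation, however, both lines sustain their responses and both sets of buffer controls are flat. Waiting loses no signal, and there is no drift to remove. She should therefore use the ordinary calculation, dividing each cell's amiloride-sensitive current at the plateau by its value just before trypsin, and compare those ratios between the two lines.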